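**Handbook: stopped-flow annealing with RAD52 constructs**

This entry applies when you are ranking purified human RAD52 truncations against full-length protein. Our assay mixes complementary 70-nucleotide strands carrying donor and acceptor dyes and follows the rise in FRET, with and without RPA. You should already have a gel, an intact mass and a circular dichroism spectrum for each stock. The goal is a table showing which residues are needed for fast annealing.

1. Run every stock through high-resolution cation exchange (0.2–0.6 M NaCl, pH 7.0), because your existing checks cannot distinguish open rings from the later-eluting closed rings.
2. Identify each peak by electron microscopy class averaging, because laboratories get differing results and yours could be wholly closed.
3. Pool the forms separately. C-terminal deletions can enrich closed rings, which may hold ssDNA about tenfold more weakly and show no RPA stimulation.
4. Record rates for matching forms, preferably open, at equal ring concentrations. Otherwise, a changed mixture can be mistaken for the loss of essential residues.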